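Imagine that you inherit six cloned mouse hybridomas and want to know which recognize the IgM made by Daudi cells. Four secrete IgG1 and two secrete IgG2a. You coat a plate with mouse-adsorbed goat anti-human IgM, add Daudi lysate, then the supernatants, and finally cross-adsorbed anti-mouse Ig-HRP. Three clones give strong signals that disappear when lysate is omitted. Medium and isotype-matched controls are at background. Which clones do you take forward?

You take those three. To see why, ask what else could hold a mouse antibody in that well.

This kind of sandwich can mislead you when a supernatant contains mouse IgM, as many do in a fresh fusion. Serum raised against human μ chains may recognize mouse μ chains too, even after adsorption on mouse immunoglobulin. The coat then retains the hybridoma's product whatever its specificity, and a broad anti-mouse conjugate reports it. That is when you would add protein G detection over an F(ab')2 coat.

Now look at what these cells secrete. All six are cloned IgG producers, so there is no mouse IgM for the coat to pick up. Your IgG controls represent the samples properly, and they are clean. Rebuilding the assay around another detector would gain you nothing.

So read the plate in the ordinary way. Three antibodies recognize something captured from the lysate. Grow up those clones and confirm them as you normally would, on purified IgM and on cells with and without IgM.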